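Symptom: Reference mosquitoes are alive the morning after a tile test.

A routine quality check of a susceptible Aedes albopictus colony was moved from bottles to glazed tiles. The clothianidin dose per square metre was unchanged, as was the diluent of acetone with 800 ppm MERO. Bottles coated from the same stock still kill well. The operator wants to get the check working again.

Such survival arises because insecticides needing MERO can lose roughly 10- to 200-fold potency on tiles, whereas those in plain acetone transfer approximately by area. Low MERO weakens clothianidin far more on tiles than in bottles.

Raise MERO to 2000 ppm first, and confirm that it is harmless alone. Expect a remaining gap of around tenfold, so also recalibrate with fivefold dilutions spanning 500 to 0.006 mg/m². Use twice the colony's LC99.9 provisionally. These magnitudes are unconfirmed for Aedes, so repeat with fresh coatings and keep bottles alongside.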